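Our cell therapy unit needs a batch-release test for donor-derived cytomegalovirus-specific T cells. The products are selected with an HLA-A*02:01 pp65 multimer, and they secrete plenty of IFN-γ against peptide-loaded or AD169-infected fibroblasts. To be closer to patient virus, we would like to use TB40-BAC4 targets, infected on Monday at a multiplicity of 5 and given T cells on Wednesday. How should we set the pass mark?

First establish that a good product gives any signal in that format. At 48 hours, these targets can leave A2-restricted pp65 cells at background, with or without IFN-γ pretreatment. Losing US2, US3 and US6 does not guarantee presentation, since US11 remains. AD169 probably outruns it by supplying excess pp65, so even a lowered AD169 threshold could reject every sound batch.

1. Test a trusted batch on uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected fibroblasts from one line carrying HLA-A\*02:01 and HLA-C\*07:02.
2. Measure the TB40-BAC4 supernatants without dilution.
3. In parallel wells, use an HLA-C\*07:02-restricted IE-1 clone, whose allotype largely withstands US11.
4. Calculate (infected − uninfected) / (peptide-loaded − uninfected).

A value near zero with working peptide and IE-1 controls indicates poor epitope presentation, making that format unsuitable for release testing.

Published experience is inconsistent, and engineered T cells added at infection can recognize clinical-like virus. Try earlier addition, other doses and different effectors, each separately with one stock. Set a pass mark only once good batches reproducibly exceed background.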